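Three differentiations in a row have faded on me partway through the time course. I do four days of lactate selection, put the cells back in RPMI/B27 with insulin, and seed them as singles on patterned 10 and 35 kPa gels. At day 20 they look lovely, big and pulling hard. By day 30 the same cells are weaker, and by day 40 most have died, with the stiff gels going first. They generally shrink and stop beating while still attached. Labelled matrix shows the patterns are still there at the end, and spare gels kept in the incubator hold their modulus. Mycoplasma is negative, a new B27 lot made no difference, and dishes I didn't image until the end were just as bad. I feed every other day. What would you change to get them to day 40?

I'd stop returning them to glucose. Keep them in glucose-free RPMI/B27 with insulin and 4 mM sodium DL-lactate through replating to day 40. Glucose-fed singles can start bigger and stronger but fade sooner, especially on stiff gels, perhaps because their metabolism stays less oxidative. This varies between labs, so check it in your line, and still track at least three times the cells you need, more at 35 kPa.

Alternatively, after seeding recovery, phase in a DMEM-based maturation medium with B27, 3 mM glucose, 10 mM lactate, 0.5% AlbuMAX, 2 mM carnitine, 5 mM creatine and 2 mM taurine.

Next I'd suspect isolation, since purified singles lack their neighbours' survival signals. Try 50% conditioned medium from a dense, unselected culture. Selection stress comes third.

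Split one batch between current, lactate, maturation and conditioned media on both stiffnesses, keeping a monolayer alongside, and compare survival and force at days 30 and 40. If the monolayer also fades, shorten selection to two days. If only the singles fail in all four, add cardiac fibroblasts on inserts, or seed fresh gels five days before each time point, sacrificing individual tracking.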